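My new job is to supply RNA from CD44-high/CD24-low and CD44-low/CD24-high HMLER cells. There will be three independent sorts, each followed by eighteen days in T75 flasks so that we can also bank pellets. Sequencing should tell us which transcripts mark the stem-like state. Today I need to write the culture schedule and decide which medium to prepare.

Those flasks must still hold the sorted cell types on day eighteen. My instinct says mammosphere medium, because it enriches stem-like cells in spheres. But there, non-stem cells survive poorly and only stem-like cells divide, which says nothing about purity on plastic. Attached in that medium, the stem-like fraction becomes mixed with epithelial cells inside two weeks, while the other fraction dies. I'd get blended transcripts and lose my reference.

Complete medium with 10% serum preserves both for around a month. Still, the evidence is thin and varies from lab to lab, so having HMLER doesn't excuse me from checking.

I'll do a pilot sort above 99.5% purity and give each fraction 14 days attached in both media. Then I'll compare survival, shape and CD44/CD24 staining with sort day. At extraction, I'll stain again beside parental cells.

I'm preparing complete medium, and will commit the three sorts to it once the pilot shows two living, distinct populations. Should both media fail, I'll extract straight after sorting.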